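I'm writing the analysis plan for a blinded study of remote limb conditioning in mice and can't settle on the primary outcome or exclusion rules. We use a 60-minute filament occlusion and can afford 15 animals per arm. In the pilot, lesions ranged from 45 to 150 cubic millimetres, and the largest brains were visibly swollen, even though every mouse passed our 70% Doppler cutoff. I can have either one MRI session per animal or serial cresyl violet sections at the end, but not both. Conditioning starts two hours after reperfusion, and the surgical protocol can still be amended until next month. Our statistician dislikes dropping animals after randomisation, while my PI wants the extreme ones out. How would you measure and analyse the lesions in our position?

I'd use oedema-corrected infarct volume on T2 MRI at 48 hours as the primary outcome, and keep the extreme animals in. MRI avoids processing distortion and comes before many of the deaths. Choose cresyl violet if late tissue loss is your real question.

1. Amend the surgery. Doppler confirms MCA occlusion but misses posterior involvement, so check your largest pilot lesions for hippocampal and thalamic damage. In many C57BL/6 mice that territory depends on carotid flow, and losing it can double the lesion. If you find such damage, use a 1.5 mm filament coating, enter through the external carotid, keep the common carotid open throughout and temporarily tie the pterygopalatine artery to limit collateral flow. The benefit may vary by lab and strain, so pilot it and recheck posterior sections, then try 45 minutes if needed.
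2. Exclude only before randomisation, for a flow drop under 70%, failed reperfusion (say, below 50% of baseline) or surgical haemorrhage. Randomise just before conditioning, with matched anaesthesia for controls.
3. Trace contiguous 0.5 mm slices blind. Calculate contralateral hemisphere minus surviving ipsilateral tissue, and report swelling separately.
4. Analyse by assigned group with a linear model, adjusting for occlusion flow drop, and report the difference with its confidence interval.
5. Report deaths by arm, with a sensitivity analysis ranking them worst. Offer your PI a prespecified robust regression, since excluding by lesion size could remove a treatment effect.

Fifteen per arm gives 80% power for about 1.06 standard deviations, or 32 cubic millimetres if your corrected SD is 30. Smaller benefits could easily be missed, so reducing surgical variability matters most.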